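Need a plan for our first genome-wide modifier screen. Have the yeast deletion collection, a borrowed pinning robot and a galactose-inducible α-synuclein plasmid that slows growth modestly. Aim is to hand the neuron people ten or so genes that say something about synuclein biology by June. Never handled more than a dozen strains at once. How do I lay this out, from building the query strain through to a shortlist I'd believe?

I'd cross the plasmid into the collection by synthetic genetic array (SGA), then compare colony sizes on galactose and glucose.

Transform an SGA starter such as Y7092 with synuclein or empty vector, checking marker compatibility (URA3 works). Spend the first month piloting one plate until replicates agree. Modest toxicity favours finding enhancers, so expect fewer suppressors.

Work at 384 density, expanding to 1536 for quadruplicates, with control borders. Mate for a day, select diploids for two, and sporulate for five to seven at 22°C. Select MATa haploids without histidine, arginine or lysine, with canavanine and thialysine, then add G418 (200 µg/ml), maintaining plasmid selection. Use glutamate as the nitrogen source, since ammonium sulfate weakens G418. Pin onto both sugars and photograph after two to three days. Allow two months for two runs.

Score with SGAtools against vector on galactose. Retransform the best 100 deletions and spot dilutions of three transformants each, since plasmid copy number varies. Discard suppressors that impair GAL induction, checking synuclein by western, and hits that equally affect an unrelated toxic protein.

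Also spot each hit expressing membrane-anchored GFP (Ras2's last nine residues at the C terminus, same vector and promoter), since lipid mutants, and possibly trafficking mutants, can mishandle membrane-targeted proteins generally. Confirm that in wild type it reaches the plasma membrane, is harmless and roughly matches synuclein's abundance. Prioritise deletions that change growth, relative to wild type, more with synuclein than with anchored GFP.

Reserve two months for this validation, including barcode checks and complementation. Choose ten with human orthologues expressed in neurons, favouring pathways hit repeatedly. If robot time falls through, transform a few hundred trafficking and lipid mutants directly in 96-well plates.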